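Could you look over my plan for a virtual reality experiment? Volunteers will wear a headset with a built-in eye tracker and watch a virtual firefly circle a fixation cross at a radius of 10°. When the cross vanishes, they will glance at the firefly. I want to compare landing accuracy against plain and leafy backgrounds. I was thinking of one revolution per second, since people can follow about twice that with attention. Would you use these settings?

Slow the firefly down. Saccades to circling targets fall short well below the attentional limit, losing nearly half their amplitude at two revolutions per second on a 12° radius. Yours would travel about 63°/s. Undershoot appears to follow linear speed, so try a ceiling of 20°/s, which is 20/(2π × 10), or 0.32 revolutions per second. Because that figure needs checking in your headset, pilot nearby speeds with stationary fireflies intermixed, keeping short saccades. Adopt a speed with acceptable amplitude against that baseline, and analyse direction separately, since the ceiling protects only amplitude.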